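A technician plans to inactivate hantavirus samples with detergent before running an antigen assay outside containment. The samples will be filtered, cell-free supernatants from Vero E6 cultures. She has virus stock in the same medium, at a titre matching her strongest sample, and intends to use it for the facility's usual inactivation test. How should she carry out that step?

**Question 1. When would a test on virus stock be misleading?**

It can mislead when the real samples are infected cells. Hantavirus-infected monolayers can remain infectious in unheated 1% SDS even though free virus tests negative. For unheated protein lysates, one starts with 30 minutes in the milder 0.5% NP-40 substitute and keeps them contained until the protocol is validated on infected cells.

**Question 2. Does that concern apply to her samples?**

It does not. They contain no cells, and her stock matches them in medium and titre. She would be testing the same kind of material that she intends to release.

**Question 3. What should she do?**

She should treat the stock at her exact detergent concentration, time and temperature, remove or dilute the detergent until it no longer interferes, and titrate beside an identically processed untreated control. The log reduction is log10(control titre ÷ treated titre). If nothing grows, using the detection limit as the treated titre gives a minimum reduction. Provided the assay can measure the reduction required, she should go ahead with the cell-free validation and submit it for approval.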